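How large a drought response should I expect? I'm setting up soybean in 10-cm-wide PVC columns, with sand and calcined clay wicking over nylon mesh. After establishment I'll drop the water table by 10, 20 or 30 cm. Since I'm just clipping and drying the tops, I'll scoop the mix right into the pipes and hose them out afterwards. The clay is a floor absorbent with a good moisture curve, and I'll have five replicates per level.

Best answer: You want to borrow an expected result from a method while simplifying its hardware. Such expectations belong to the whole setup that produced them, including pieces that look optional. Take one away and the baseline can shift before any treatment begins.

With the standard build, those drops reduce shoot mass by roughly 20%, 40% and 55%. But that build has a sleeve between mix and pipe. Without it, soybean has grown stunted and shallow-rooted, so your controls will probably be undersized. The cause is unknown, and I couldn't tell you whether your percentage losses would grow or shrink. You might easily mistake an odd response for a trait of your cultivar.

Buy polyethylene tubing and line every column, even though you're only taking the tops. Do the border pots as well, or they may shade their neighbours too little. Don't seal the lower end, because the mix must touch the mesh. As for the absorbent, its moisture curve can't tell you whether plants will survive in it. A calcined clay can wick nicely and still bring necrotic spots and early death. Grow a few lined columns through to maturity, and commit to that product only if they stay healthy.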